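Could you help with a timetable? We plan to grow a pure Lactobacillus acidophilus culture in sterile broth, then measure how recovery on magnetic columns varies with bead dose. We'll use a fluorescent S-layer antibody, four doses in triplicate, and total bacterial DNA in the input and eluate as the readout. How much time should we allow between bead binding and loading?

Your readout credits everything recovered to the target, so I first asked what else might be sitting against it. Unresolved neighbours inflate such totals, much as signal from an embryo's thin surface layer can be assigned to the underlying tissue when scans are aligned. In mixed communities, other species stick to L. acidophilus and are captured even with a specific antibody. There I would schedule 15 minutes at 37 °C in 0.25% trypsin-EDTA before the column to release them.

That problem requires a second species, and your broth contains only one. Any cell attached to a labelled cell is also L. acidophilus, and its DNA is rightly counted as recovered. Leave out the digestion. After the 15-minute bead incubation at 4 °C, allow about ten minutes for the usual wash, including five minutes at 13,000 × g, and load straight away.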